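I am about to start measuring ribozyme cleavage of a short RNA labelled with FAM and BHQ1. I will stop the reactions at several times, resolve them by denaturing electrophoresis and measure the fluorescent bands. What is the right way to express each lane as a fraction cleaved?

Use P/(P + f × S), where P is product intensity, S is intact intensity and f is their brightness ratio per molecule in your gel. Intact probe can be over half as bright as product, so a strong-quenching assumption reads low and uncorrected bands read high. That is known for one probe in TBE gels, and yours may differ.

Scan equally loaded time-zero and plateau samples unstained, within the linear range, and subtract background. Set f to the final product signal divided by the decrease in intact signal, then apply it to every lane.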